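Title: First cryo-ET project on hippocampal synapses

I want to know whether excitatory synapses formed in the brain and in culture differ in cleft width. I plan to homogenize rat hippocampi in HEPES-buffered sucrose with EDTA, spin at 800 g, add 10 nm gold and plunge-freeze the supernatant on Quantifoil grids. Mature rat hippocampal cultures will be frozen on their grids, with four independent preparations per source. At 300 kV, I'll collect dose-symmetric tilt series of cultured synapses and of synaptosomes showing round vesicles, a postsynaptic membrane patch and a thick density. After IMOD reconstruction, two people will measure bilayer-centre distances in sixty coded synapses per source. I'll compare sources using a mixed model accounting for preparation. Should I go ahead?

Your two sets of clefts take different routes to the microscope. Cultured synapses remain attached to living cells in medium until freezing. Brain synapses are sheared from their axons and dendrites, then suspended in low-salt sucrose with EDTA. Any effect of that treatment will be counted as an effect of origin, and the mixed model cannot separate the two.

There are specific reasons to expect an effect. The cleft is open to the buffer, so EDTA can remove the calcium that stiffens cadherins and supports neurexin binding to neuroligin. Low ionic strength and lost cytoskeletal tension could also shift the spacing. Synaptosomes often keep their postsynaptic membrane, but attachment does not prove that the width is native. Junctions that come apart will never be measured, so the survivors may also be a particularly sturdy subset. Requiring a thick density could narrow that subset further.

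Other concerns seem smaller. The 800 g spin mainly removes nuclei and large debris, leaving most free synaptosomes in suspension. The gold serves as an alignment marker and is unlikely to alter an intact cleft. The missing wedge blurs membranes in some orientations, but this affects both sources, and bilayer centres are sensible landmarks wherever both membranes are resolved.

I would go ahead with one change: add synaptosomes made from sister cultures, using the same buffer, homogenization, spin, delay before freezing and selection criteria as for the brain. Comparing the two synaptosome groups then tests origin under matched handling, while comparing intact and homogenized cultures estimates the combined effect of isolation and selection. If that effect is small, a difference between sources becomes much more credible. If it is large, your conclusion applies only to isolated junctions. I cannot predict the size or direction of the shift, but I am confident that the present design risks mistaking preparation for biology.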